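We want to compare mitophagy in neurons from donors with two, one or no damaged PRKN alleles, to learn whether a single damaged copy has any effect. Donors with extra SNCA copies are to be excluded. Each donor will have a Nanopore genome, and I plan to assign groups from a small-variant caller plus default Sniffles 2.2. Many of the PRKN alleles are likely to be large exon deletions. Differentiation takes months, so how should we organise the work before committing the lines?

Secure the one-allele group first, because your conclusion rests on it. Default Sniffles can call one large PRKN deletion and lose a larger one on the other allele to its coverage filter. That donor would enter your study as a carrier, and the phenotype of complete parkin loss would look like an effect of one damaged copy.

1. Put a sample with a known large variant through the pipeline to see how your setup handles it.
2. Run Sniffles twice on each donor's alignment, first with the defaults and then with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This recovers the filtered deletion, whatever made it trip the filter. Include all donors, since a call at 100 kb does not guarantee that other deletions of that size will survive.
3. The looser settings could admit false calls, so require reduced depth and junction-crossing reads for every added deletion.
4. Plot depth across PRKN, SNCA and their flanks, divided by the diploid baseline. Expect about 0.5 for a heterozygous deletion, 1.5 for a duplication and 2 for a triplication. Compare both call sets with the plots, and view the alignments in IGV.
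5. Confirm any shift that has no call with matching boundaries by MLPA or optical genome mapping. An overlapping call that is far too large does not count as a match.
6. Use optical mapping to find the SNCA gains for your exclusion rule. Gains of a few hundred kilobases to about 2 Mb go uncalled even with relaxed settings or NGMLR realignment, and mapping finds them whether the fault lies with the software or with repeats at the junctions.
7. Map donors with two deletions as well, to establish that these lie on opposite alleles. MLPA gives dosage but cannot assign alleles.

Leave apparent carriers unassigned for now, and begin differentiating each line once its relaxed run is checked and its depth profile is fully explained.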